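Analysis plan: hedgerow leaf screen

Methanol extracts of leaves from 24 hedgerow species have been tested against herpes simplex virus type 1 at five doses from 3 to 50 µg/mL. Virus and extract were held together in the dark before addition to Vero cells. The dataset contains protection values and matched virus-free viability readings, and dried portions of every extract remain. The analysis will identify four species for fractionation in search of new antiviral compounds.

Selection will rest on protection beyond that expected from pheophorbide A. Raw rankings are unsuitable because traces of this widespread chlorophyll derivative can supply an extract's whole effect on an enveloped virus, despite dark incubation.

1. We will quantify the pigment in all extracts by HPLC at 650 nm against an authentic standard. Its presence alone will not exclude a sample.
2. Because evidence across laboratories is mixed, the analyst must verify its potency under our screening conditions in three independent titrations. These will be fitted to P(c) = c^h / (EC50^h + c^h), with fractional protection P, midpoint EC50 and slope h.
3. Excess will equal measured protection minus P(dose × pigment mass fraction).
4. We will compare dose-responsive extracts at their lowest non-toxic dose giving over 80% protection, diluting further if predictions approach saturation.
5. Excess must be significantly positive given both measurement and prediction error. The four largest values will advance, with ties going to the lower dose.

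We will recalculate excess after partitioning and fractionation. It will set priorities without establishing novelty, since tannins, related pigments or synergy could produce it.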